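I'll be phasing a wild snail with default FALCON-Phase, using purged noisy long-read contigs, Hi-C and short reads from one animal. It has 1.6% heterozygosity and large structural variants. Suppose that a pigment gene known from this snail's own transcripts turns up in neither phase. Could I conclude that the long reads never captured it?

You would be judging the input by what survived processing, and selective steps can make something present look missing. A protein can seem depleted from worm lysate simply because it sank with the discarded debris.

Your pellet would be the haplotig ends that fail to align. A gene there could be sequenced, assembled and then dropped, leaving you blaming the reads.

FALCON-Phase keeps only aligned spans and can discard tens of megabases without warning. Search the input haplotigs for the gene. Then edit placement so that every placed haplotig runs from zero to its full length, and rerun. Use Merqury to verify that missing heterozygous read k-mers barely increase, and compare haplotypes using unzip-style output, since pseudohaplotypes can disguise one-copy regions as homozygous.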